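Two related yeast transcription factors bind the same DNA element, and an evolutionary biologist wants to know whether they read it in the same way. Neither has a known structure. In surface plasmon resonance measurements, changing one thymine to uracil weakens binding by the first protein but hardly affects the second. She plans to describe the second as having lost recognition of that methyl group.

Compare cytosine with 5-methylcytosine at that position, and footprint the DNA free and bound, before claiming an evolutionary loss.

1. Why are her present measurements insufficient?

Both proteins might recognize the methyl, with the second better able to rearrange and offset its removal. Such compensation has little direct support, so she must test the possibility.

2. How should she carry out the comparison?

For each protein, she should obtain replicate affinities for T:A, U:A, C:G and 5-methyl-C:G duplexes about 60 base pairs long. She should then evaluate RT ln[Kd(U)/Kd(T)] and RT ln[Kd(C)/Kd(5-methyl-C)] against experimental error, taking RT as 0.59 kcal/mol at 25 °C. End-labeled thymine, uracil and methylcytosine duplexes need DNase I digestion with no protein and with saturating protein. Cleavage differences absent from the free DNA signal an altered complex.

3. When would her claim be reasonable?

It would be reasonable if the second protein binds specifically, distinguishes neither pair and gives matching footprints. Rescue by methylcytosine with an ordinary footprint would instead suggest retained recognition, through either contact or DNA shape.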